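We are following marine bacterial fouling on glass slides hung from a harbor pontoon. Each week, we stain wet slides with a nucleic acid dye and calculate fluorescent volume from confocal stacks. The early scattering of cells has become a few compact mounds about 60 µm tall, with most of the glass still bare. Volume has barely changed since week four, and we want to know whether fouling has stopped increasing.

The compact mounds matter, because dye may reach only their surfaces. For a hemisphere of radius R stained to depth d, the unseen fraction is (1 − d/R)³ once R exceeds d. That fraction increases with size, however bare the surrounding glass, so growth can resemble a plateau.

Therefore, inspect XZ and YZ sections through the largest mounds weekly. Split each slide, and measure cells or intracellular ATP per area on the unimaged piece. Dark cores could be real cavities, but if they accompany rising counts or ATP, follow those measurements and report volume as a lower bound.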